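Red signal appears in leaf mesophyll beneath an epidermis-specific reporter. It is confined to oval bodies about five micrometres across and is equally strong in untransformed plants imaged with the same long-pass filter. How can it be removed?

Replace the long-pass filter with a band-pass that stops before about 640 nm. Those oval bodies are chloroplasts, and the signal is chlorophyll autofluorescence, which peaks near 685 nm and extends into the far red. A long-pass filter collects all of it. Since untransformed plants are equally bright, it is no evidence of reporter expression in the mesophyll.

Choose the window to suit your fluorophore:

- For mCherry or mRFP, excite at 561 or 587 to 594 nm and collect about 600 to 630 nm.
- For tdTomato, DsRed or TagRFP, excite at 550 to 561 nm and collect about 575 to 620 nm.
- For GFP, excite at 488 nm and collect about 500 to 540 nm.

On a confocal with adjustable detection, this is just a settings change. On a widefield or stereo microscope, you need a band-pass emission filter, so check its specification, as similarly named cubes come in both versions.

To confirm the fix, set the exposure on a reporter leaf, then image an untransformed leaf of the same age with identical settings. Its chloroplasts should be nearly black. It is worth recording chlorophyll in its own channel at about 660 to 720 nm, which identifies any residual signal and gives you a free mesophyll marker.

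If some remains, narrow the window further and, on a confocal, set the pinhole to 1 Airy unit to exclude light from beneath the epidermis. For a very weak reporter, use spectral unmixing with the untransformed leaf as the reference, or time gating if you have a pulsed laser, since chlorophyll fluorescence in living leaves decays quickly. With only the long-pass filter available, an epidermal peel removes most of the problem, although guard cell chloroplasts will still show.

Use healthy leaves and mount them gently, because damaged cells fluoresce broadly and will show through even the right filter. I wouldn't try to rescue the existing images by subtraction, as chloroplast brightness varies too much.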